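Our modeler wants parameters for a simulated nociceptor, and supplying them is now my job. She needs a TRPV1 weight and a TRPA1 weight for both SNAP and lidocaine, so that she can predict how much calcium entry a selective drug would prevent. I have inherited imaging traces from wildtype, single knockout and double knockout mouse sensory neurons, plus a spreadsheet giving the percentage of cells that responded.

She is simulating acute inhibition, so weights obtained by subtracting knockout percentages could mislead her. With SNAP, neurons lacking TRPV1 can lose nearly all their TRPA1 response too, although a TRPV1 blocker leaves most of it and mustard oil remains effective. Subtraction would make a TRPV1 drug look far too good. With lidocaine, most responders persist but their signals shrink, so counts could understate the deficit.

I will extract amplitudes from the traces, then pilot each agonist in wildtype cells with vehicle, 1 µM BCTC against TRPV1 or 100 µM AP-18 against TRPA1, added three minutes ahead. Those recordings will set the weights.

Where deletion removes something that effective blockade spares, I will attempt rescue with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Recovery in TRPV1 knockouts, but not in ATP-responsive double knockouts, would suggest that TRPV1 supports its partner.

That dependence is thinly documented and labs' results are mixed, so it enters the model only if our cells show it.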